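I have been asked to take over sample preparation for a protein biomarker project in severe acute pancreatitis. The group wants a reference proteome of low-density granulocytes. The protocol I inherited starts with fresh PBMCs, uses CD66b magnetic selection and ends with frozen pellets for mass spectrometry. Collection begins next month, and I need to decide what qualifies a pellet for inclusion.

The usual approach is to accept anything above a CD66b purity threshold, but that assumes every positive cell is a granulocyte. In sepsis, the assumption can fail: CD66b-low CD14⁺CD15⁻ monocytic cells can be selected with the CD66b-high granulocytes and raise the same purity score. The evidence is limited even there, and I don't know whether it carries over to pancreatitis. If it does, I would be cataloging monocyte proteins as granulocyte proteins.

I have to find out while the cells are intact. I will reserve input and product aliquots from every donor for a panel of viability dye, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. My deciding plot will be CD14 versus CD66b on live singlets, with generous scatter limits and fluorescence-minus-one controls. If double-positive events appear, imaging should help me distinguish individual cells from monocytes stuck to neutrophils.

Each pellet's record will carry both subset percentages. Should the first preparations prove mixed, I will add CD14 depletion ahead of the beads and stain again before accepting anything as granulocyte reference material.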